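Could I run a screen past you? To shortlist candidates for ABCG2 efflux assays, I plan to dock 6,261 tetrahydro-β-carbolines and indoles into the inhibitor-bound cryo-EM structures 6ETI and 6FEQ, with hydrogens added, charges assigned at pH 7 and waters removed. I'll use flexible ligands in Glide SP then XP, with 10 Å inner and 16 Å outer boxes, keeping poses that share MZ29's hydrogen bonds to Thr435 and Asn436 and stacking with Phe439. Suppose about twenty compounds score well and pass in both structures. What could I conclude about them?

I start with what a Glide score responds to: shape fit, hydrophobic contact and hydrogen-bond geometry in a rigid pocket. If none of these compounds bound ABCG2, would some still pass? Probably, because flat, greasy indoles readily stack against Phe439, and twenty out of 6,261 is only about 0.3%. The contacts are also the selection rule, so finding them in the survivors is not independent evidence. Passing in both structures helps only modestly, since both are similar inward-facing conformations. That limits what I can claim, but it is normal for a shortlist headed for an assay.

Could the protocol be placing ligands wrongly? To spoil the selection, it would have to misplace this chemistry systematically. Here the site is experimentally defined, the boxes are plausible for compact ligands, and MZ29 itself has a tetrahydro-β-carboline core. The filter uses contacts from an observed complex, which makes this a comparatively favourable docking problem. Some poses will be wrong, but I see no particular reason to expect wholesale failure. Redocking MZ29 is a quick check, bearing in mind that two copies occupy the cavity in 6ETI.

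I also ask what else would give the same result. A transported substrate can occupy this cavity and stack with Phe439 just as an inhibitor does, and docking cannot tell me which will be pumped out. That matters for the eventual mechanism, but either could be worth testing.

I would conclude that these are about twenty reasonable candidates, predicted to be able to adopt MZ29-like binding poses, and take them into the efflux assays. Their binding, potency and inhibitory activity remain unestablished, and I would not read small score differences as a ranking. I would run Ko143 as the positive control and include compound-only fluorescence wells, since some of these scaffolds can fluoresce.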